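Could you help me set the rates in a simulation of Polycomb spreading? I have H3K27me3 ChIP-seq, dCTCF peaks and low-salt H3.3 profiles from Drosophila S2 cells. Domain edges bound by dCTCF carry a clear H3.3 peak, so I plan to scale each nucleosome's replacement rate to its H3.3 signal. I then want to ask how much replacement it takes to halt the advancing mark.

That scaling would probably give your model fast exchange where the cells have slow exchange. Although H3.3 follows turnover genome-wide, metabolic labeling of new histones dips below neighboring chromatin at dCTCF-bound edges, just where H3.3 peaks.

Take relative rates from S2 labeling data (CATCH-IT), averaged over these edges and checked against nucleosome occupancy. Confirm that both signals rise at GAGA factor sites. The dip has no established size, so simulate a range of depths. Even a successful simulation will not establish what stops spreading in cells.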